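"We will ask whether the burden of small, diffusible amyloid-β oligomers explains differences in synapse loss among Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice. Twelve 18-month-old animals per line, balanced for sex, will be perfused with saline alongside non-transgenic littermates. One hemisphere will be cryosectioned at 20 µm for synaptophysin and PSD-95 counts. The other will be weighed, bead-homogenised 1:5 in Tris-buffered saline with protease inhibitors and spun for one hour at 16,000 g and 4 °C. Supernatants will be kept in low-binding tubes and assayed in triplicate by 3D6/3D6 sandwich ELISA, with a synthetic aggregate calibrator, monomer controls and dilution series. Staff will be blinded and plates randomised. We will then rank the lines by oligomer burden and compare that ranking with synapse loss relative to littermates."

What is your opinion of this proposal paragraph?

The proposed ranking is meaningful only if the ELISA signal represents the same kind of particle in all three lines. Antibody recognition is an obvious concern, but 3D6 binds the extreme amino terminus of amyloid-β, away from the Arctic substitution and the Uppsala deletion. It also requires the free terminus, making interference from full-length APP unlikely. Using it for both capture and detection largely excludes monomers, and the monomer controls and dilution series test this. Synapse counting in 20 µm sections is reasonable for comparisons against littermates.

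The extraction is less secure. Treating a saline supernatant as soluble assumes that deposited amyloid stays in pieces large enough to pellet. At 18 months, these brains should contain abundant plaques, and bead homogenisation can break them into short fibrils. A spin at 16,000 g clears coarse debris but can leave such fragments and large protofibrils suspended. Each carries many 3D6 epitopes, so the assay would detect them readily and could not distinguish them from small oligomers. Because deposits greatly outweigh the diffusible pool, even slight carryover could dominate.

This error is unlikely to be equal across lines. The Arctic mutation favours protofibrils and compact deposits, while the Uppsala deletion promotes rapid fibril formation with a different structure. Swedish-only mice deposit wild-type peptide on another timescale. The ranking could therefore reflect plaque load and fragility, and any agreement with synapse loss could be wrongly credited to oligomers. Neither a synthetic calibrator nor parallel dilution curves would reveal this, because fragments can dilute just as linearly.

The proposal should proceed with two changes. First, ultracentrifuge the extracts at 100,000 g or more for an hour before assay. Second, because some short fibrils may remain, separate the supernatants by size-exclusion chromatography and rank the lines on a predefined small-oligomer fraction. It is highly likely that the present preparation includes larger aggregates, and plausible, though less certain, that they would change the order of the lines.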